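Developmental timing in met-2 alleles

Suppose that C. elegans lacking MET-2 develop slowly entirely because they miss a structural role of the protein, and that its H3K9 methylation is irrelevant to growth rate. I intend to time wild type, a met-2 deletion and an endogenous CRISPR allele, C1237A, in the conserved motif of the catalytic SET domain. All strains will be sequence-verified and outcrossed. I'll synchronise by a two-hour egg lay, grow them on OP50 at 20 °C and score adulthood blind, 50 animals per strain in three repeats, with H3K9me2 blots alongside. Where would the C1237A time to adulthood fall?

The cysteine in the conserved SET motif helps bind the zinc that organises the neighbouring post-SET region, so replacing it could disturb folding as well as catalysis. That would matter if it destabilised MET-2 or kept it from its partners, because the allele would then lose the structural role too. However, this zinc site mainly shapes the substrate-binding cleft at the C-terminal end of a large protein. The likely effect of one alanine there is a disabled active site, with the rest of MET-2 still able to bind partners and form nuclear foci.

On your supposition, C1237A should therefore reach adulthood at about the same time as wild type, roughly three days after laying at 20 °C, while the deletion lags behind both. The two-hour egg lay will add a little spread to every strain without favouring any of them.

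The blots should group the strains differently, with H3K9me2 strongly reduced in both C1237A and the deletion. The point mutant should resemble the null in methylation and wild type in timing.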